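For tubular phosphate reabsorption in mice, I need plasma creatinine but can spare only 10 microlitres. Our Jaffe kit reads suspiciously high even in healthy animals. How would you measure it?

I'd send 5 microlitres to a core facility for isotope-dilution LC-MS/MS and keep the rest for a repeat, confirming their minimum volume first. Healthy mouse plasma contains only about 0.1 mg/dL creatinine, or 9 micromolar, and other chromogens inflate Jaffe readings severalfold. That makes reabsorption look falsely low, and no fixed correction is reliable.

HPLC with UV detection after acetonitrile precipitation is a good alternative, with mouse methods that use 5 to 10 microlitres. If you need a plate assay, choose an enzymatic creatininase kit validated for mice that subtracts endogenous creatine. You'll be near its detection limit and may lack volume for duplicates, so add standards spanning 0.05 to 0.5 mg/dL and check pooled plasma against LC-MS/MS first.

Collect into lithium heparin, spin promptly, avoid haemolysis, which also raises phosphate, and freeze at minus 80 in small, tightly sealed tubes. Take urine just before bleeding, at a consistent time of day, and ideally measure its creatinine by the same method after dilution.

Calculate fractional reabsorption as 1 minus (urine phosphate × plasma creatinine)/(plasma phosphate × urine creatinine), using matching units. Mice secrete substantial creatinine, so this overestimates reabsorption and is best for comparing groups of the same sex. If plasma measurement proves impractical, report urinary phosphate/creatinine alongside plasma phosphate.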